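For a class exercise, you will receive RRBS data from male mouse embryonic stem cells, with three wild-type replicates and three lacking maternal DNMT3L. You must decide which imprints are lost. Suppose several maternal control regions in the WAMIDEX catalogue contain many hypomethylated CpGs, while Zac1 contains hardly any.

**Does this show that Zac1 is spared or poorly covered?**

No. At Zac1 and Grb10 in these cells, strict overlap misses about half to nearly all hits, which lie between or beyond the catalogued intervals.

**Where should you look, and for what?**

Test CpGs genome-wide, then inspect the gaps and flanks for adjoining hits falling from about 50% in wild type to very low methylation.

**How should you score Zac1?**

Merge or extend its intervals to include those hits, state the new coordinates and recount before giving your verdict.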